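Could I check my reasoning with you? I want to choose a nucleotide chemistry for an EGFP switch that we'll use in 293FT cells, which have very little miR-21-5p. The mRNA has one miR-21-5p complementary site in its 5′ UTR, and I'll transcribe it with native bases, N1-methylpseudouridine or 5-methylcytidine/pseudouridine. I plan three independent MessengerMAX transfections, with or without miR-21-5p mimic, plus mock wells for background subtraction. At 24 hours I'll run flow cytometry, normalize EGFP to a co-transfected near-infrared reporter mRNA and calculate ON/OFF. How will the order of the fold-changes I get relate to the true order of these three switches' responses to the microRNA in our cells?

The useful thing to ask is whether anything could change one chemistry's ON/OFF ratio without changing its response to the microRNA. Modified bases do alter translation, stability and innate sensing, but each switch is compared with itself, so differences in baseline brightness largely cancel. The near-infrared reporter corrects for delivery and much of any general effect of the mimic. With little endogenous miR-21-5p, your ON state should also be close to unrepressed.

You might wonder whether the ranking would be peculiar to EGFP or 293FT cells. The coding sequence determines where modified bases fall, and another cell type might react more strongly to unmodified RNA, so the order could differ elsewhere. But you are choosing an EGFP switch for 293FT cells, so those influences are part of the performance you want to measure. Likewise, stable EGFP made before repression takes hold can limit the fold-change, but that is a real feature of your switch's output at 24 hours.

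The other risk is the measurement floor. If a dim chemistry's OFF signal approaches autofluorescence, subtraction leaves a small, uncertain denominator that could scramble close ranks. That requires OFF fluorescence to be comparable to the variation among mock wells. MessengerMAX generally gives strong expression in these cells, and repression usually leaves measurable EGFP, so I wouldn't expect this to decide the result. Your mock wells will show directly how much room you have.

Your fold-change order should therefore match the true order of the three switches' responses in your cells, at that mimic dose and time. Keep the reference mRNA's chemistry the same throughout, and treat ratios that overlap across transfections as ties. Then choose the chemistry with the largest ON/OFF, provided its ON signal is bright enough for your application.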